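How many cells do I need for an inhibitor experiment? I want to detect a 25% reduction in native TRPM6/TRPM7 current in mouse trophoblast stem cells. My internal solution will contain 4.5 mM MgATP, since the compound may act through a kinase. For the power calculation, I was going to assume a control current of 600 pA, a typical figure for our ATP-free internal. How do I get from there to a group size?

The usual approach is to take 25% of that baseline and power for a 150 pA difference, but your baseline will be much smaller. MgATP insensitivity belongs to heteromers overexpressed in HEK 293 cells. In your cells, TRPM6 only shifts the IC50 from 1.5 mM to around 3.2 mM.

Start with 1 / (1 + ([MgATP]/3.2)^1.8), in mM, which assumes full block at saturation. It leaves about 35% at 4.5 mM, so expect a control near 210 pA and a difference near 50 pA. Leak and recording noise need not shrink in proportion.

Check this by interleaving several cells at 0 and 5 mM MgATP, calculated in WebMaxC. Use the curve's solution: 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA, pH 7.2. At +80 mV after 400 seconds, about 30% should remain. If your figure is far off, titrate and refit.

Finally, measure the control mean and standard deviation in your actual internal. For 80% power at a two-sided 5% level, use approximately 16 × (SD / difference)² cells per group, with the difference set to a quarter of that mean.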